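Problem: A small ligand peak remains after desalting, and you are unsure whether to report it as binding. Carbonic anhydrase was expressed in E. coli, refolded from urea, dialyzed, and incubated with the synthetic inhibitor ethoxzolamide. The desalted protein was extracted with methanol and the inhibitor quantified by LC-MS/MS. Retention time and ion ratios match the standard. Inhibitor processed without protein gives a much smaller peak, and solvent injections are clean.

An extract contains whatever the protein carried out of its host as well as whatever it bound in the assay. For metabolites such as ATP and ADP, which can persist through urea and dialysis, you must therefore measure protein given no ligand. E. coli does not make ethoxzolamide, however, so your existing blank is sufficient. Subtract the inhibitor-only amount from the sample amount and divide by the moles of protein recovered. If the result exceeds replicate scatter, report it as binding, noting that desalting losses make it a minimum.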